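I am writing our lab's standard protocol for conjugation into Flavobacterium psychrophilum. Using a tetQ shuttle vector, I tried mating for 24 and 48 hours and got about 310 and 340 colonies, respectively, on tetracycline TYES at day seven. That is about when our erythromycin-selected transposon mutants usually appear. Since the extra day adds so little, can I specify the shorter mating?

Please leave that line open, because your counts may have nothing to do with mating time. A week on tetracycline TYES can bring up hundreds of recipient colonies without any transfer. Both durations could have failed, or background could be hiding a large difference. The resemblance to your transposon schedule offers no comfort, since false positives arrive in that window too.

The most useful change is the marker. Substitute the aac(6′)-aph(2″) coding sequence for that of tetQ, preserving the expression signals, and use gentamicin at 10 µg/mL. This should clean up selection, though it need not improve transfer itself.

Repeat both durations in replicate, giving each a plasmid-free donor control with the same inoculum, agar batch and incubation. Those controls matter because experience with this marker is narrow. Inspect daily and pick around days 3–4, provided the controls are bare. After restreaking and plasmid extraction, calculate:

Frequency = (colonies × fraction confirmed) / (fraction plated × total viable recipients).

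Specify 24 hours if its confirmed frequency meets your needs.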